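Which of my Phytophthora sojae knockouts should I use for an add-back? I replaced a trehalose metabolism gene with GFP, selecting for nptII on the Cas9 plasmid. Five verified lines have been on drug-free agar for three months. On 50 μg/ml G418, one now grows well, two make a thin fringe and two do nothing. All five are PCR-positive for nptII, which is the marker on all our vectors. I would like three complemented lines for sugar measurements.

Pick a line that has completely lost both G418 resistance and nptII transcript, and you can select on G418 again. Your candidates are the two that do nothing. A thin fringe may look close enough, but partly silenced recipients give many colonies without receiving any plasmid.

Choosing by genomic PCR would wrongly eliminate all five. A fully silent copy can remain in the genome while incoming nptII confers resistance, with negligible background.

1. Keep both candidates off drug, and retest samples on 50 μg/ml G418 beside wild type and your resistant line. Accept no growth at all.
2. Run RT-PCR for nptII. It must be undetectable in the candidate and present in the resistant line, with actin amplifying from both.
3. Regenerate protoplasts without plasmid. Demand good recovery on plain medium and zero colonies on G418. If any appear, try the other candidate, or passage further and retest.
4. Give your add-back construct synonymous changes at the old guide sites, as Cas9 and the guide may still be there.
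5. Introduce it with fresh nptII plasmid and select at 50 μg/ml, repeating the no-plasmid control. If that stays empty, your colonies are probably new transformants.
6. Isolate single zoospores and genotype the resulting lines, because only some will have the intended replacement.
7. Before measuring sugars, compare the restored transcript with wild type at a stage when the gene is normally active. Correct insertions are sometimes silent.

For three lines, screen 3 ÷ (fraction correctly edited × fraction of those expressing) colonies, taking both fractions from your first batch.

Support for this approach is narrow, and efficiency per protoplast may differ from wild type, so validate each recipient. If background persists, move to oxathiapiprolin selection. Anyone whose target gene was replaced by nptII itself should also use another marker.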